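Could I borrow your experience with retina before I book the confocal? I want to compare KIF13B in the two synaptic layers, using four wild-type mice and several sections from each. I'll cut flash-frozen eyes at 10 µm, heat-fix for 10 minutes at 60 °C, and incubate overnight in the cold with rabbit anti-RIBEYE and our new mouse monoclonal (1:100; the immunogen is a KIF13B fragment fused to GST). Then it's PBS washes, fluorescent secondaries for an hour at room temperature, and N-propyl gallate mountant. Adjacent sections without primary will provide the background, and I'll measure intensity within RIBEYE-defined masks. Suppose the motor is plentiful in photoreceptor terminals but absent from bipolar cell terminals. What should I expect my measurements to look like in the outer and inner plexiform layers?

With a new monoclonal, I'd first consider stickiness or recognition of GST, since omitting the primary tests neither. To erase your contrast, though, that binding would have to rival a plentiful target within the ribbon masks. The usual GST tag is a schistosome protein only distantly related to mouse GSTs, and nothing here suggests synaptic cross-reactivity. Knockout tissue would help establish specificity for publication, but this doesn't change my prediction.

Your anti-mouse secondary will also detect endogenous IgG, particularly in capillaries near both plexiform layers. These should be recognisable in your no-primary sections and overlap little with RIBEYE puncta, so exclude them. Bipolar ribbons are also small enough that their masks will collect some light from neighbouring processes, but that would matter only if those processes were rich in KIF13B.

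Expect strong background-subtracted signal in the outer plexiform layer, at or around the horseshoe-shaped photoreceptor ribbons, and values near background in the inner plexiform layer despite clear RIBEYE puncta. A small inner residual wouldn't establish bipolar expression. Go ahead and book, image both layers with identical, unsaturated settings, and compare mean intensity within the masks for each mouse.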